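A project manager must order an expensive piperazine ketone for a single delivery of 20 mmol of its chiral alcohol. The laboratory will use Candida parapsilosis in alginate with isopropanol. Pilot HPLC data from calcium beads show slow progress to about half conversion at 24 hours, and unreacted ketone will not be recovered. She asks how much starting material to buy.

Test zinc-gelled beads before sizing the order.

**Why not use the existing conversion?** It may inflate the purchase, since fresh zinc beads can carry sluggish amino ketones much further. Their weakness is repeated reuse, which this delivery does not require.

**What should be measured?** Cure matched beads for 12 hours in chilled 2% w/v zinc or calcium chloride, wash, and compare 24-hour conversion and enantiomeric excess. Evidence is too limited to assume the gain.

**How much ketone is needed?** Divide 20 mmol by the better preparation's fractional conversion, then by the fraction recovered during purification.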